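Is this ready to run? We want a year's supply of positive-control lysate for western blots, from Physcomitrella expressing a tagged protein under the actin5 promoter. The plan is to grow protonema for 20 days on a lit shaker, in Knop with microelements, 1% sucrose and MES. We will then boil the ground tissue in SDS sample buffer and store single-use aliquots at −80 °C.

Best answer: Most people would ask whether the lysate will last a year, but denatured, single-use aliquots at −80 °C are a sound way to keep it.

I'd look further upstream, where you have an enrichment meant to bulk up a culture whose only value is one protein. Feeding cells can change what they accumulate, so a recipe that supplies perfectly acceptable tissue may supply very little of the thing you want.

In your recipe that enrichment is sucrose. Illuminated moss given 1% can lose essentially all its actin5-driven product within about 18 days, after testing normal at one week. No one has established why, and the loss is known for only one protein, so yours may behave differently. But you could fill a freezer box with a positive control that gives no band, then spend weeks doubting your antibody.

Grow this batch without sugar. Switching to 1% glucose won't help, since it can remove most of the product too, with no real gain in growth. Use Knop with microelements and 1 g/L MES at pH 5.5, inoculate at about 100 mg dry weight per litre, and keep it in the light. If you want a stronger band, try the auxin 1-naphthaleneacetic acid at 10 µM in three flasks against three untreated ones. Auxin and sugar both induce caulonema, but it is auxin that can raise the product. Blot equal tissue weights around days 7, 14 and 20, and make your aliquots from the condition and harvest day that give the most tagged protein per flask.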